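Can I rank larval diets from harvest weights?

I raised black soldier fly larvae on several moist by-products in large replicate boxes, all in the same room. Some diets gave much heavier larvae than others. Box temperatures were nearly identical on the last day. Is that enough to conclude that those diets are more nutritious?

Repeat the run, measuring every box's core temperature at least daily from setup. Feeds generate heat at different times, so boxes can differ by over 20 °C midway yet finish alike. Overheating can make a good feed look poor, and gentle warmth can flatter one.

Weigh samples daily and see whether growth slows around the peaks. If the temperature curves differ, your ranking reflects both feed and rearing conditions, and testing heat requires cooled and uncooled boxes of each diet. For now, report that earlier temperatures are unknown and that heat, nutrition or both could explain your weights.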